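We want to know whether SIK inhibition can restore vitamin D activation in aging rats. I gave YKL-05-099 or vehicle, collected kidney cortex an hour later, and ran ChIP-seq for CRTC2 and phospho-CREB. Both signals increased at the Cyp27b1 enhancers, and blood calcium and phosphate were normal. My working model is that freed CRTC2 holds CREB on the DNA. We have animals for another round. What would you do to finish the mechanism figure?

Measure serum parathyroid hormone (PTH) over time and repeat the ChIP with a structurally unrelated inhibitor before you draw that model.

Within a kidney cell, SIK inhibition should free CRTC2 with little change in phospho-CREB. A rat also has parathyroid glands, however, and YKL-05-099 can raise PTH in mice. PTH activates protein kinase A and can lift enhancer phospho-CREB severalfold, so a downstream drug can produce a hormone-sized response. Normal calcium and phosphate do not exclude this. Reports of an acute PTH rise are mixed, so establish whether your rats have one.

1. Collect serum from 30 minutes to 24 hours, including one and three hours. Assay PTH and also FGF23, which may rise and dampen later Cyp27b1 expression.

2. Compare YKL-05-099, SK-124, injected PTH and their matched vehicles. SK-124 can recruit CRTC2 without raising PTH or phospho-CREB, but let your serum data decide whether it is a clean comparator.

3. Pilot each harvest time. Start near 30 minutes for PTH, whose phospho-CREB signal can be gone within an hour. For the inhibitors, try one hour for chromatin and three to six hours for mRNA.

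4. Immunoprecipitate both factors. At each enhancer, divide treated by vehicle normalized read density, and inspect raw counts because low baselines inflate ratios.

5. Call effects shared by both inhibitors probably on-target. Call those confined to PTH and a PTH-raising drug probably indirect. Trust a negative SK-124 result only if CRTC2 recruitment shows that it engaged its target.

6. Block PTH or its receptor. Indirect effects should disappear while direct ones persist. Without this step, potency and off-target activity remain possible explanations.

If phospho-CREB follows serum PTH and disappears under blockade, your figure needs an arrow through the hormone.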